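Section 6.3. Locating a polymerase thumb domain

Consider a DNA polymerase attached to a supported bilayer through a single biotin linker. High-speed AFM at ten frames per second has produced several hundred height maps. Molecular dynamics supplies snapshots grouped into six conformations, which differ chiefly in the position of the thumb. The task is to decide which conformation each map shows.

A tethered enzyme shifts between scan lines. Static template matching weights every pixel equally, so the resulting jagged border can outweigh the thumb, even when tip shape is known and tilt is constrained.

Instead, render each snapshot twice, once motionless and once with fresh pose jitter on every line. Make the simulated raggedness cover that observed. Train a joint classifier and denoiser on these pairs. Assign each real frame's state first, then orient only that state's central structure against the denoised image. Support comes mainly from simulation, so check distorted images from held-out trajectories.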